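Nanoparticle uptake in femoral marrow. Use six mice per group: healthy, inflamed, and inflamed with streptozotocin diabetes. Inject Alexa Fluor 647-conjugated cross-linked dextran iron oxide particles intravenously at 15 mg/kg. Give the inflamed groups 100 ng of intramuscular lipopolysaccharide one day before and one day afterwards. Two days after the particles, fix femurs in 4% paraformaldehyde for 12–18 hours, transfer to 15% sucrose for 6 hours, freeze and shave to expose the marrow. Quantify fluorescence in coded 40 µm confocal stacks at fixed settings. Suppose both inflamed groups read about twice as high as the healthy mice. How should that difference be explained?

Let's imagine that we report greater uptake and turn out to be wrong. Coding and fixed settings protect the comparison, but they can't tell us where the light came from, so we work backwards from there.

Could inflamed marrow simply glow more? Myeloid cells and aldehyde fixation both contribute autofluorescence, and we have no particle-free group. But the extra background would have to equal the entire signal in healthy injected mice. We are imaging in the far red, where autofluorescence is weak, after a substantial dose of brightly labelled particles that marrow macrophages readily collect. All femurs also receive the same processing. Background is therefore an unlikely source of a doubling.

Could we be seeing particles still in the blood? We haven't perfused, and inflammation can dilate sinusoids. However, these particles circulate in mice with half-lives of roughly several hours to half a day. By 48 hours, we expect only a few percent or less to remain, while phagocytes have been accumulating them throughout. Residual blood should be a minor contribution.

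Could preparation make one group brighter? Shaving depth and light scattering affect a 40 µm stack, but they would need to differ systematically by twofold. The dye is covalently attached and tolerates fixation, sucrose and freezing, and such a small lipopolysaccharide dose is unlikely to transform the marrow's optical properties. We would mainly expect added scatter between samples.

So we should read the result as roughly twice the particle accumulation in inflamed marrow, most plausibly through uptake by more numerous or more active myeloid phagocytes, perhaps helped by easier passage across the sinusoids. Bulk fluorescence doesn't separate more labelled cells from more particles per cell; flow cytometry would, if we wanted that detail. The similar increase in both inflamed groups points to lipopolysaccharide as the driver, with no evident additional effect of diabetes.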